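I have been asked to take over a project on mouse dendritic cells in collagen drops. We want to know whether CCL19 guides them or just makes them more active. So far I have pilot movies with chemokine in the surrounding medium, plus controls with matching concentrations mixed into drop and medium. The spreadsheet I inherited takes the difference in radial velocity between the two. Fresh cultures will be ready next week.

I should use the matched drops to measure speed, and judge direction against chemokine-free and reversed drops. Matching what we pipette does not ensure matching free CCL19. If collagen holds some back, my control contains a shallow outward gradient, and the spreadsheet deletes real guidance. That matters most for weak responses: a drift costing a strong response a tenth would cost one five times weaker a half.

Here is what I need to do.

1. I will split each culture four ways, with CCL19 in the medium only, nowhere, in both compartments, or in the gel only.
2. I will fix one analysis window from the pilots, since responses can fade. Every movie gets the same frame interval and stationary embedded beads, because jitter inflates speed at short intervals and long intervals miss turns.
3. From each cell's distance r to the drop center, I will compute v = mean(Δr)/Δt. Speed is s = mean(step length)/Δt, and the chemotactic index is v/s.
4. After confirming that chemokine-free v is near zero, I will estimate chemotaxis as v(medium only) − v(nowhere), with confidence intervals across mice.
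5. I will estimate chemokinesis as s(both) − s(nowhere).
6. I will check that gel-only drops give negative v. Their exposure history differs, so I don't expect a mirror image.
7. Sluggish unstimulated cells could hide artifacts that need movement. I will therefore rotate stimulated tracks randomly about their starting points, away from the rim, and check that observed v exceeds the rotated distribution.
8. I will report v(both) separately. If it is positive, the spreadsheet's answer is conservative, and a zero there cannot rule out guidance.

The evidence for this drift is thin and comes from neutrophils. Adsorption is unproven, and consumption or edge effects might contribute, so I won't borrow a correction factor. If our matched drops show no drift, the old subtraction can stay.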